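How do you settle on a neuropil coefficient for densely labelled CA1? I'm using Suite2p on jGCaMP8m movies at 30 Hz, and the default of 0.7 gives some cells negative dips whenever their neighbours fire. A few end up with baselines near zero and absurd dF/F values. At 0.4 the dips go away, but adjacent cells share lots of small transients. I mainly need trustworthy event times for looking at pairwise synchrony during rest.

I'd keep 0.7 provisionally and fix the baseline first, because undersubtraction creates false synchrony.

1. Subtract only neuropil fluctuations, using F - 0.7 × (Fneu - median(Fneu)), or divide by the uncorrected baseline. Either prevents exploding dF/F.
2. The dips suggest neighbours are contaminating the neuropil masks. Detect missed cells so they're excluded, and raise inner_neuropil_radius from 2 to about 4 pixels.
3. If dips persist, estimate each coefficient by robust regression of F on Fneu, omitting frames when that cell or its neighbours fire.
4. Deconvolve with tau around 0.2 to 0.3 seconds, keeping events whose transients exceed 3 to 4 noise standard deviations.

Trust synchrony that survives coefficients from 0.5 to 0.9 and excluding pairs within about 30 µm. If you need those close pairs, try FISSA or CNMF demixing.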